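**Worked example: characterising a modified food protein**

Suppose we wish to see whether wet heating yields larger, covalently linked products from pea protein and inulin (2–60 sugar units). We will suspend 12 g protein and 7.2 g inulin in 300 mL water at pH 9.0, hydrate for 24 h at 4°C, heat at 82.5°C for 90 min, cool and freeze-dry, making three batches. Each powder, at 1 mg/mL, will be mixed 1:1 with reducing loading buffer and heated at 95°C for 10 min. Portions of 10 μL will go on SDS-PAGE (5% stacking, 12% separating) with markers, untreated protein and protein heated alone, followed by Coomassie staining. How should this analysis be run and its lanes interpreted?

Run the gel as planned, with equal protein per lane, and compare each batch with protein heated alone. Fainter subunit bands together with extra smearing above them, or extra material at the top of the gel, indicate larger covalent products formed in the presence of inulin.

The powder is about five-eighths protein, so each 10 μL contains roughly 3 μg, enough for Coomassie to show the main bands. Prepare the controls at about 0.63 mg/mL to match. Untreated protein should show convicilin near 70 kDa, vicilin around 50 kDa and below, and legumin chains near 40 and 20 kDa.

SDS and reductant separate noncovalent and disulfide-linked aggregates, while free inulin does not stain. Attached chains add roughly 0.3–10 kDa each, so conjugation should give smears.

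Could alkaline heating itself cross-link the protein? It can, but the heated control receives the same treatment and shows that contribution. An upward shift beyond that control in all three batches supports conjugation, while matching lanes mean no additional enlargement was detected.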